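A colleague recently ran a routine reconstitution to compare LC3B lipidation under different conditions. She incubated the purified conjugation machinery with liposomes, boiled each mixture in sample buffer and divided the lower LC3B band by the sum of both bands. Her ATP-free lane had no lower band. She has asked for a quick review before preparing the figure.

These values may be too high. The lower band can contain both LC3B-II and soluble LC3B that ATG7 has AMPylated. Withholding ATP prevents both from forming, so her clean control does not settle the matter.

She should repeat the experiment with an ATG3-free reaction, which permits AMPylation but prevents conjugation. Before boiling, she should sediment the liposomes (about 180,000 × g, 30 minutes), then load equivalent shares of pellet and supernatant. The figure should show the pellet's lower band as a percentage of the LC3B in both lanes combined.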